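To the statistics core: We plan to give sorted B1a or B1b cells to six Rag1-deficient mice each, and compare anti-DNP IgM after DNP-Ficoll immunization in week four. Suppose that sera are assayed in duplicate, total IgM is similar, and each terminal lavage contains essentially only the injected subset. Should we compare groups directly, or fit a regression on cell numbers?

Reply: Groups defined weeks before a measurement can mislead if their contents change meanwhile. B1a recipients sometimes gain B1b cells, by a route that remains unclear, and their titers can then mask a subset difference. Labs report this inconsistently, which is why you should check each mouse and, where mixing appears, relate IgM to both subset counts.

That problem requires mixed recipients, though, and in the case you describe the lavages have already supplied the check. Each group still represents its sorted phenotype. Compare them directly: plot all twelve titers, and report the difference in mean log titer with its confidence interval.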